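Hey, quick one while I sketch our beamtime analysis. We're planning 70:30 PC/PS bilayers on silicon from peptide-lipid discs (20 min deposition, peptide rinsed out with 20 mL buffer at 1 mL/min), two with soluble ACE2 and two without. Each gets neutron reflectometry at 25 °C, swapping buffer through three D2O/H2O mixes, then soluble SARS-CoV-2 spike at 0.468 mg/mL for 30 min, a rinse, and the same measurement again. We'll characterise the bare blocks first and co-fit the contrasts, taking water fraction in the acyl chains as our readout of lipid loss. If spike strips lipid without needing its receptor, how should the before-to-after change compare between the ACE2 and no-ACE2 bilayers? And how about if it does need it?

Lipid removal lets water into the chain region, so compare each bilayer's fitted water fraction after spike with its own starting value. I did wonder about the rinses, since washing lipid off both sets would mimic receptor-independent stripping. But a supported PC/PS bilayer at 25 °C is normally stable to gentle buffer exchange, and these lipids are barely soluble. Loose material should leave in the 20 mL rinse before your baseline, and appreciable ongoing loss would show up as trouble co-fitting the three sequential contrasts to one structure. I wouldn't expect handling to change the interpretation.

So if spike strips lipid without its receptor, chain water fraction should rise in both sets, by similar amounts if ACE2 makes no difference. A rise in both that is larger with ACE2 would mean the receptor helps but isn't required. If spike needs ACE2, the rise should appear only in the ACE2 bilayers, with the other two unchanged within fitting uncertainty.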